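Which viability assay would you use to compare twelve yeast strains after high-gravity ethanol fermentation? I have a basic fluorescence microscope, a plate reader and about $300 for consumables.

I would use propidium iodide staining on your microscope, since it is cheap, quick and easier to score than methylene blue in stressed yeast.

Wash the cells, resuspend in PBS at about 10^7 per mL, and stain at 5 µg/mL for 10 minutes in the dark. Count at least 300 cells in paired brightfield and red fluorescence images, from three fermentations per strain. Include fresh and heat-killed controls, and add 10 mM EDTA if strains flocculate.

Intact cells cannot always divide, so also plate on YPD, especially if you plan to repitch. Count after three days and recheck until each strain's count stops rising, since a strain that recovers slowly could otherwise look less viable. Both assays should fit your budget. Methylene violet works if you lack a suitable filter. I would skip plate reader metabolic assays, which confound survival with strain differences in metabolism.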